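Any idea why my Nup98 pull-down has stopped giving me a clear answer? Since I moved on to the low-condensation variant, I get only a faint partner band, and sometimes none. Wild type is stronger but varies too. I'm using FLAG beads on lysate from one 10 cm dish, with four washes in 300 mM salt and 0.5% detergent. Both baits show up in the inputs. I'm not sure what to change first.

Soften the washes first, since 300 mM salt with 0.5% detergent probably strips a weak interaction, which would explain the variable wild type too. Try three quick, cold washes in 150 mM salt and 0.1% NP-40, keeping the lysis buffer at 150 mM as well.

Split each lysate between old and new conditions, include an untagged control, and blot the eluates for FLAG, because good inputs don't guarantee equal capture. If bait recovery is low, pool two or three dishes.

If wild type becomes consistent but the variant stays weak relative to captured bait, the difference is probably real. Mutating FG repeats can remove partner contacts directly, so it needn't reflect condensation. If both remain faint, crosslink cells with 1 mM DSP for 30 minutes before lysis.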